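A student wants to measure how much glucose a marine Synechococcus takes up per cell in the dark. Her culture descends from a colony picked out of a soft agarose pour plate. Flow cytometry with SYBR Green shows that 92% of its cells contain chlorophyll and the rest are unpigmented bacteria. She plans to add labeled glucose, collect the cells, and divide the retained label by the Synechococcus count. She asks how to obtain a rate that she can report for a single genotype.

A rate measured now would credit Synechococcus with glucose taken up by the other bacteria. She first needs a bacteria-free clone.

**Question 1. Why not simply replate or dilute the culture?**

Pour-plate colonies often remain contaminated, probably because heterotrophs swim to them through the gel. Liquid dilution recovers few clones because lone cyanobacteria often need chemical support from heterotrophs, which antioxidants only partly replace. She needs living helpers behind a membrane, with a surface too dry for swimming.

**Question 2. How should she arrange this?**

Her 8% heterotroph share is suitable. It should be below 50%, ideally below 10%, and repeated exponential-phase transfers can lower it.

She grows Alteromonas to mid-exponential phase in marine broth and boils 0.3% low-melting-point agarose in sterile seawater. She adds Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate at 45°C, then 100,000 helpers/mL at 35°C. Each dish receives 15–20 mL and cools for at least ten minutes.

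She dilutes Synechococcus to 500, 250, and 125 cells/mL, lays a 47 mm, 0.2 µm polyethersulfone filter on each plate, and immediately applies twelve 10 µL drops. **The drops must dry completely**, which takes 30–60 minutes in a laminar flow hood. She incubates the sealed plates upright under the usual light and temperature, without heat from below. Separate undiluted spots should grow within two weeks, and single colonies in four to six. If only those dense spots or control pour plates grow, she changes helpers.

**Question 3. When can she measure uptake?**

She first checks that the weakest drops average about 1.25 colonies, matching their cell input, with exp(−1.25), or 29%, empty. Far fewer colonies would leave clonality uncertain. She picks many separate colonies from these drops into 200 µL of medium, transfers 20 µL into 180 µL of marine broth, and rejects any that cloud it within three days. Survivors must show no SYBR-stained cells lacking chlorophyll, both before and after scale-up. She replates failures and measures uptake in a clone that passes.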